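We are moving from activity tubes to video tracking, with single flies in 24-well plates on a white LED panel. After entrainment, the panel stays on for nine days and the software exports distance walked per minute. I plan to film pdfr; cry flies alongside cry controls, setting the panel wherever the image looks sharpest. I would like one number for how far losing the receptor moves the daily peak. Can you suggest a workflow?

Your panel setting could decide that number. Flies without CRY still detect light visually, and when PDF signaling is also missing, their phase varies with brightness. A receptor mutant can lag by several hours in dim light and hardly at all in bright light, while cry controls change little. More plates at one setting would never reveal this.

Run separate plates at about 30, 300 and 1,000 lux, measured where the flies walk, with around 30 flies per genotype per level. Film under infrared if the dim image is poor. Record the lamp type and keep the wells at the same temperature.

Fit a cosine to each fly's distance trace on day two, because mutant rhythms fade after four or five cycles. At each level, subtract the control circular mean peak from the mutant's and wrap it as ((difference + 12) mod 24) − 12. Bootstrap flies to test whether the gap changes with brightness, then repeat the series. Report each gap with its intensity, alongside period and rhythmicity, and claim a general delay only if it persists at every level.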